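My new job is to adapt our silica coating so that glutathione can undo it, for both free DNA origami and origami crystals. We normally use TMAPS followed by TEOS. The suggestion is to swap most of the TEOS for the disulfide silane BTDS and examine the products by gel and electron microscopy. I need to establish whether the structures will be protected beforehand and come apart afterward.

The word "most" bothers me. Crystals coated with a fivefold excess of BTDS over TEOS keep their shell in glutathione. I suspect the TEOS simply reacts sooner. I'll make the swap complete and leave TMAPS in place.

That means two protocols. Free origami (50 µL, 50 nM) get sixfold TMAPS and then 125-fold neat BTDS, both relative to nucleobases, with four days of rotation. Crystals (40 µL, 30 nM monomers) get 0.75 µL of TMAPS diluted 1:9 in methanol and half an hour of shaking at 4°C. Then come 1.86 µL of neat BTDS, stepwise warming to 21°C and shaking until 24 hours are up.

What a blend does in one lab isn't always what it does in another, so the suggested mixture deserves a parallel run at identical dose and time. Each product gets three hours with or without fresh 10 mM glutathione, a wash and three hours in magnesium-free Tris-acetate-EDTA, with bare origami for comparison.

I'll write up the TEOS-free versions as our working protocols, adding the mixture only if it both protects and opens.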